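A hasty reader would take normal-looking actin in fly pupal fat cells as proof of a harmless reporter. But GMA-GFP changes their migration speed, for unknown reasons, without spoiling the pictures. Tracking nuclei with and without the reporter exposes it.

Repetition is no guarantee either. One genetic line for labelling fly neurons apparently shortens their branches, possibly through toxicity, so more specimens just repeat the error. Both cases call for evidence that doesn't come from the label.

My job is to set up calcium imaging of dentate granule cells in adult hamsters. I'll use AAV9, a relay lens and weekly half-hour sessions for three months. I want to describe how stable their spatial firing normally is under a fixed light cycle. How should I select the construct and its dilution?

I would be defining normal entirely from labelled cells, and whatever the label does to them would recur in every animal. My indicator takes the reporter's place, and EEG can supply the independent view. If excitability climbs, I might report the resulting changes as natural drift.

Mouse work supplies the specifics. Strong granule-cell expression of GCaMP6s or jGCaMP8s can cause generalized seizures, usually at weeks 6–8, whereas GCaMP6f seldom does. I only suspect this in hamsters, but I'll choose on seizure risk first. I'll pilot diluted GCaMP6f against GFP for three months with lenses implanted, recording EEG and video for 24–48 hours weekly, and adopt the lowest dose that gives usable signals without seizures.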